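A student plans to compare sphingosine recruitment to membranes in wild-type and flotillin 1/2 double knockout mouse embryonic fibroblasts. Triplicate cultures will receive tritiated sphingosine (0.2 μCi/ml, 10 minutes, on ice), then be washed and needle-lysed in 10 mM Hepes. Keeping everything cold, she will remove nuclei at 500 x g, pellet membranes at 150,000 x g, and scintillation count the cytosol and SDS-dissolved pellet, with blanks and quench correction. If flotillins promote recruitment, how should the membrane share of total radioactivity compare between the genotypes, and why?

Let's follow the tritium from the medium to the vial. Sphingosine enters the outer leaflet and, in its uncharged form, can cross the bilayer without endocytosis, so it can reach flotillins even on ice. Washing removes what stayed outside. Differences in cell number or overall uptake largely cancel when we express membrane counts as a share of recovered counts.

Could the label turn into something else? Kinases make sphingosine-1-phosphate, and ceramide synthases make ceramide, which would stay with the membranes. The counter cannot distinguish these from sphingosine. To create a false difference, however, a substantial fraction would have to be converted, unequally between genotypes, into products that partition differently. Ten minutes on ice followed by cold processing strongly suppresses these enzymes, so we expect mostly unchanged sphingosine.

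Next we lyse and spin. We lose some label with nuclei and unbroken cells, and some on plastic, but these losses would need to be both large and selective for one genotype, and we have little reason to expect that with matched handling. The 150,000 x g spin collects even small vesicles, SDS recovers the pellet, and quench correction makes the two fractions comparable. Without detergent during lysis, sphingosine distributes between membranes and soluble binding proteins. Because it favours bilayers anyway, knockout membranes will still hold plenty of label. That limits the size of the difference without changing its direction.

If flotillins promote recruitment, we therefore expect the membrane share, calculated as pellet counts divided by pellet plus cytosol counts, to be higher in wild-type cells and lower in the double knockout, with a corresponding rise in the knockout's cytosolic share. Flotillins would provide extra membrane retention on top of ordinary lipid partitioning, so their loss should give a partial reduction.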